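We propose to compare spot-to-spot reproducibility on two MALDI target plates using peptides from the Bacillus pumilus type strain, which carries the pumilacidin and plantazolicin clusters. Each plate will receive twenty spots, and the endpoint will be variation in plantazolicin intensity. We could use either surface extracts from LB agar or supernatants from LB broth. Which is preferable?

Review: The proposal relies on a reference stock to supply a product, and such stocks sometimes lack functions expected of their species. Indeed, this strain shows no pumilacidin despite its cluster, for reasons unknown. A lipopeptide survey would therefore need strain-level measurements and a known producer.

That deficiency can affect a conclusion only if the conclusion depends on the missing compound. Your endpoint is plantazolicin, which this strain makes well, so no additional strain is needed.

Choose the surface extracts. Plantazolicin is found there, as pumilacidins are when made, whereas supernatants are the place to find bacillibactin. Extract with 50% acetonitrile containing 0.1% trifluoroacetic acid, spot one preparation on both plates, and compare the peak near m/z 1336.5.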